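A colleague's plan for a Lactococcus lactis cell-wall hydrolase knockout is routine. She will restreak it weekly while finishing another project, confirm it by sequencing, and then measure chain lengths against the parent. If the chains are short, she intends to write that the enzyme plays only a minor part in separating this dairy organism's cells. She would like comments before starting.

Short chains after weeks of restreaking would not establish a minor role. In Campylobacter jejuni lacking the amidase AmiA, plate passage improves growth and removes the longest chains, with no suppressor detectable by sequencing. That rests on uncounted visual observations of one strain, so assume neither drift nor stability in Lactococcus. An earlier imaging session costs little. She should log every transfer, measure the first isolates beside the parent, and repeat on plates of the same age five passages later. Her paper should judge the enzyme's contribution from the early chains and present both sets.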